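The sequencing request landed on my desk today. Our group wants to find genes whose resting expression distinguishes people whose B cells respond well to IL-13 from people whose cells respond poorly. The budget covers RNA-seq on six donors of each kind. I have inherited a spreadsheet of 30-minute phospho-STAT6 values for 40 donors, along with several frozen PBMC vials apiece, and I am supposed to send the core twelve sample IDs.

I should pick the twelve by CD23 induction at 24 hours, and use the spreadsheet only for comparison. Donors differ in how much IL-13Rα1-LOR1a they make. With its shortened cytoplasmic tail, this isoform can still deliver pSTAT6, but it drives many target genes poorly and interferes with the intact receptor. Taking the top six phosphorylation values could put weak responders in my strong group, and no sequencing depth would repair those labels.

Here is my order of work.

1. I'll pilot a few donors at several doses around 20 ng/mL, reading at 24 and 48 hours. If almost every cell turns positive, I'll use less cytokine or switch to background-subtracted median CD23 fluorescence.
2. I'll thaw the panel, isolate B cells by negative selection, and set up paired wells with and without IL-13. A separate aliquot will provide 30-minute pSTAT6 from the same thaw.
3. The next day, unless the pilot favors waiting longer, I'll stain for viability, CD19 and CD23. I'll save RNA at that moment too, since the balance of receptor isoforms drifts in culture.
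4. I'll rank on the CD23-positive percentage of live B cells in the treated well minus that in its untreated partner. Freshly isolated cells would be a bad baseline, because their CD23 differs widely and drops quickly once plated.
5. I'll plot induction against pSTAT6. Strong phosphorylation with little CD23 points downstream, and I'll follow it up with isoform-specific RT-qPCR for both receptor transcripts. If both readouts fail, I'll check cell quality before calling anyone a poor responder.
6. I'll repeat the top and bottom candidates from second vials, then submit the confirmed IDs.

The isoform explanation rests on little donor data, so my plot will show how much it matters in our collection. I'll describe any sequencing hits as associated with CD23 induction, without extending that to IgE secretion or allergy.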